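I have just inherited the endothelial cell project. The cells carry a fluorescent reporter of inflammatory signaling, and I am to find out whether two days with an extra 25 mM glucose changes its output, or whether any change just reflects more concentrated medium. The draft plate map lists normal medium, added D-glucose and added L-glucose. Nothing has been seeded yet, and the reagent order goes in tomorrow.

What would I conclude if both sugars raised the signal? I would be tempted to blame osmolarity, but L-glucose retains the chemistry of glucose even though cells cannot burn it. It might trigger the response itself. This map could not tell me, so sorbitol goes on the order.

Every plate will get four treatments in the same base medium: water (W), or an equal volume delivering 25 mM sorbitol (S), L-glucose (L) or D-glucose (D). Assuming additivity, I will take S − W as osmotic, L − S as shared but nonosmotic, and D − L as needing metabolism or stereospecific recognition. I want confidence intervals from independent cultures, including one for D − S.

I will call the response osmotic only if sorbitol reproduces it. If both sugars clearly exceed sorbitol, I will favor glucose itself, without claiming glycation, which I am not testing.

I do not know whether L-glucose affects this reporter, and I am assuming that sorbitol loads the cells comparably. A murky sorbitol result will mean adding an unrelated osmolyte.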